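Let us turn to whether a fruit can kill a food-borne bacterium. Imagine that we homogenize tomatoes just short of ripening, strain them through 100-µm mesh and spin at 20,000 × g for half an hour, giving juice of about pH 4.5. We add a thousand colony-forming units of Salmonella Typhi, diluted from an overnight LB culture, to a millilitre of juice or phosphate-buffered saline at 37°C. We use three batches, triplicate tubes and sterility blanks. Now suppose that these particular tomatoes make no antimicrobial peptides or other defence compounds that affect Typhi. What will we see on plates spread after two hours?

If I imagine wrongly concluding that this juice contains a defence compound, the step I'd suspect is the comparison with neutral saline. Neither that control nor the sterility blanks would reveal killing by acidity alone.

How much killing should I expect, though? A pH of 4.5 is near the lower limit for Salmonella growth, but well above the values, roughly 3 or below, that kill it quickly. Cells from an overnight culture are in stationary phase and relatively acid tolerant. Tomato's main acids, citric and malic, are largely ionized at this pH and cross membranes poorly compared with acetic acid. To empty the plates, they would need to kill about 99% of the cells in two hours, which I find very unlikely. Mild injury might reduce recovery on selective agar, so I'd count on LB. Growth should also be slight, since the saline lacks nutrients and the acidic juice will prolong the lag phase.

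I therefore expect plenty of colonies from both juice and saline, close to the starting count: roughly 100 per 100 µL spread undiluted, with perhaps modest differences between them. The sterility blanks should be clear, and the juice should show no substantial killing.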